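To find out which cell needs a gene, worm geneticists put it back into that cell alone and look for recovery. But some promoters used to target the excretory cell also work elsewhere in embryos. A healthy hatchling might owe its recovery to other tissues. Specificity, you see, depends on when you look.

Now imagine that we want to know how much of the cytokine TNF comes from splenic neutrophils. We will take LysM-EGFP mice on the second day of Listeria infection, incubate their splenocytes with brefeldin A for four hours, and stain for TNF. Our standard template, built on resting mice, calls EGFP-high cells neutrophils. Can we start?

Notice that a single promoter decides who gets the credit, in circumstances different from those used to validate it. Change a cell's state and you may change that promoter's output. Our version of the embryo is the infected spleen, and our other tissues are inflammatory monocytes. They make TNF, and we could award their contribution to neutrophils.

Here is the fact you couldn't get from worms: in established infection, these two splenic populations are about equally green. Brightness tells them apart only where independent markers say it does. So amend the panel before starting. Add CD11b, Ly6G and Ly6C, and include uninfected controls at identical settings. Within the CD11b-positive gate, read TNF separately in Ly6G-positive neutrophils and Ly6G-negative, Ly6C-high monocytes.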